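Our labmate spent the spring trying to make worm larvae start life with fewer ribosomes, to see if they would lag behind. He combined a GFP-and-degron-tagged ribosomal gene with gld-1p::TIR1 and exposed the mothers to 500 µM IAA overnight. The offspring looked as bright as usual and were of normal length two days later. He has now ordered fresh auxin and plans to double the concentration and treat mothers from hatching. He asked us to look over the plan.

Swap the driver for sun-1p::TIR1 before pouring more plates. Hatchlings from gld-1p mothers can keep their full ribosomal protein level even after lifelong maternal exposure to 1 mM, so the proposed escalation is likely to waste time. The sun-1p promoter works in the early embryo as well as the germline, although whether that explains its advantage is unknown. The comparison has been made for only one protein, so carry the old strain along once as a check.

With the new strain homozygous at both loci, start mothers at L4 on 250 µM IAA and leave them for 24 hours at 25°C.

The readouts also need changing. A successful treatment dims hatchlings by only a tenth or a little more, which is easy to miss by eye. Quantify GFP minus background per unit body area against untreated worms of the identical genotype. Then replace length at two days with the slope of log volume between 2.5 and 6 hours after hatching, since the larvae largely restore both protein and growth rate within L1.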